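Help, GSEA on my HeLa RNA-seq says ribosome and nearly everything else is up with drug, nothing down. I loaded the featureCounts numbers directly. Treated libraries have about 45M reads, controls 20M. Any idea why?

It's almost certainly sequencing depth. GSEA doesn't normalize counts for you, so with 45M versus 20M reads, an unchanged gene looks about 2.25-fold higher with drug. Ribosomal genes stand out because they're abundant and precisely measured. To confirm, check whether the median treated/control ratio across expressed genes is a little over two.

1. Remove the featureCounts annotation columns, keeping gene IDs as row names. Keep genes with at least 10 counts in as many samples as your smaller group.
2. Run DESeq2 on those raw counts. It corrects for depth, so there's no need to discard reads.
3. Check that the MA plot centers on zero and that replicates cluster on PCA.
4. Rank all retained genes by the stat column, and run GSEAPreranked or fgsea with Hallmark sets, matching the gene identifiers. This suits the usual three or four replicates. For standard GSEA instead, export counts(dds, normalized=TRUE) and choose gene set permutation.

The one-sided pattern should disappear. If ribosome remains up, it may be real, but confirm it with limma's camera, since tightly correlated genes get flattering GSEA p-values. Also ask why the depths differed. If treated and control libraries were prepared separately, normalization can't separate drug from batch, and you'll need a repeat with both prepared together.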